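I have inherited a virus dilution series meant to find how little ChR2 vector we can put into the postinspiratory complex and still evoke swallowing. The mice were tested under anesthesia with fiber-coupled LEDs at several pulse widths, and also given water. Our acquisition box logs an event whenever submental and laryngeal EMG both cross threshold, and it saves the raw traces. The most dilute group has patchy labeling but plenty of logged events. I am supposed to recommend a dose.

The box cannot tell me whether those events were coordinated. Patchy expression may still drive both muscles, only backwards, making a poor dose look adequate. I will reopen the traces, take laryngeal minus submental peak time, and fit duration against LED pulse width by mouse and pattern. Events with negative lags that fit inside the pulse and stretch with it get their own atypical column. Only submental-first events of steady length that outlast brief flashes will support a dose. Evidence for this pattern is slim, so I will test my rules on the water trials and see whether reversals follow the labeling.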